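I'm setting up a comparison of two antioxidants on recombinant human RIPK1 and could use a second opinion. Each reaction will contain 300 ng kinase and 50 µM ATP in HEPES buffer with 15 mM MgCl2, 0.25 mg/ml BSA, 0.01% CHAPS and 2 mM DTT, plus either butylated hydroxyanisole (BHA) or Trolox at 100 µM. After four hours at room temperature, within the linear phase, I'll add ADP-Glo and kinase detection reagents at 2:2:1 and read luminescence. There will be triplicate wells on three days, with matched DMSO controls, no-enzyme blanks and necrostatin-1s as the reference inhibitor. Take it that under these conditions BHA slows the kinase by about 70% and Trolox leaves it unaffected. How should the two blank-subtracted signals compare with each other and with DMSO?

ADP-Glo removes the remaining ATP, converts the ADP back to ATP and reports it through luciferase. Within the linear phase, blank-subtracted light therefore tracks kinase activity, including autophosphorylation and any intrinsic ATP hydrolysis.

The main concern is that BHA could inhibit the detection enzymes or quench their light. After the additions, however, it is diluted to 40 µM, it absorbs in the ultraviolet rather than at luciferase's yellow-green emission, and the reagents are formulated to tolerate screening compounds. BSA and CHAPS also discourage nonspecific inhibition by aggregates. Even a 20% detection loss would only move the BHA signal from 30% to 24% of control, while erasing the contrast would require Trolox to suppress detection by about 70%. Neither compound is likely to have a large effect, and adding each to a kinase-free ADP/ATP standard would confirm that.

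The 2:2:1 ratio uses less detection reagent than the usual 1:1:2. This may change absolute brightness, but it applies to every well and should preserve the ratios while the ADP response is linear.

BHA should therefore give about 30% of the DMSO signal, and Trolox about 100%, making Trolox roughly 3.3 times brighter than BHA. Necrostatin-1s at a saturating concentration should bring the signal towards the blank.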